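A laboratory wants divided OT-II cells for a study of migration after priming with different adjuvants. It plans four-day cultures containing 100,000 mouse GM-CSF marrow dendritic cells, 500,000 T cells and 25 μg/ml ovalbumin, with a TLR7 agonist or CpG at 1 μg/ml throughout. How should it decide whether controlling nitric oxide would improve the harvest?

A harvest is a total, and carries no record of the processes behind it. When either of two processes can produce that total, the failure of one goes unnoticed. Bacteria engineered to insert phosphoserine illustrate the logic: without the termination factor RF1, they can substitute ordinary amino acids, so protein yield stays high while the intended insertion fails.

Here the outcome being maintained is T cell arrest. Both agonists induce nitric oxide and prostaglandin E2, and the prostaglandin continues to suppress when nitric oxide is removed. A pilot with a nitric oxide synthase inhibitor alone would yield few extra divided cells, and the laboratory would discard half of the treatment it needs.

The pilot should therefore cross 40 μM L-NMMA with the cyclooxygenase inhibitor indomethacin at 10 μM, giving neither, each or both from the outset. Count live, divided CD4 cells on day four. Expect little from L-NMMA, a modest gain from indomethacin and much more from the combination. Use both for production, but don't describe the larger rescued harvest as marking the better adjuvant. Expansion in mice may instead follow milder suppression and lower mediator levels in drug-free wells, although the evidence is slight.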